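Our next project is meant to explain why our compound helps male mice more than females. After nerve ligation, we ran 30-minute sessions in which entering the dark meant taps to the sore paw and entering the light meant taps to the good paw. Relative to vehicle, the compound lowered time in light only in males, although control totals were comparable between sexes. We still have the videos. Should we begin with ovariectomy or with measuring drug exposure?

Begin with the videos, because you may have no sex-specific drug effect to explain. Female controls sometimes never develop avoidance, even when their totals match those of males.

For every vehicle mouse, calculate percent time in light in minutes 25–30 minus that in minutes 0–5. Examine each sex's mean, confidence interval and individual trajectories. If females do not move toward the light, their drug result is inconclusive, and you need a protocol that works for them. Pursue hormones or exposure once both control groups shift and a direct comparison supports different drug effects.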